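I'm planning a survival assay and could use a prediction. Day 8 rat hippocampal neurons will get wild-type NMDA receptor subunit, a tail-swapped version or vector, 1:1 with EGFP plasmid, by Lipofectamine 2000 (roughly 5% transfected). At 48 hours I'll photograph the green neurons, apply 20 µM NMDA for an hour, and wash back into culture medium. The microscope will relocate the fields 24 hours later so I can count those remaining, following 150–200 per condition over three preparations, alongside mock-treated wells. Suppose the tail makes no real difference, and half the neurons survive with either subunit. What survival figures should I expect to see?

The count equates losing a green cell with losing a neuron, so I first wonder what else could remove the green. NMDA acidifies the cytoplasm, and EGFP, with a pKa near 6, dims in acid. That could matter during the exposure, but the quenching is partial and reversible, and survivors have a day to restore their pH. To disappear, a living neuron would have to stay severely acidic throughout. Bleaching from one photograph is similarly small, and EGFP synthesis continues. Dead neurons, meanwhile, leak soluble EGFP or fragment, so intact green cells at 24 hours should track survival well.

Next I consider the transfection. Lipofectamine stresses neurons, and an extra receptor subunit might kill some early, but those losses mostly precede the first photograph and never enter the denominator. The two plasmids travel in the same lipid complexes, so most green cells should carry both. The 5% efficiency doesn't dilute the result, because only those cells are followed, and their sparseness makes them easier to relocate.

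Then there are the washes, the medium and the time on the microscope. Washing can detach cells, bicarbonate medium turns alkaline in air, and fresh medium can itself be mildly excitotoxic while lacking conditioned growth factors. I would return the cells to their saved conditioned medium. Mock wells given identical handling will reveal these losses, which I would roughly put at 5–15%. Even an additional 10% loss would only turn 50% into 45%, in both subunit groups alike.

I therefore expect about 50% survival with the wild-type subunit and about 50% with the tail swap, against roughly 85–95% in mock-treated wells. With 150–200 neurons, counting error alone gives a 95% range of about seven or eight points either way, so 46% versus 54% would be unremarkable. Vector survival isn't fixed by the supposition, though I would guess similar or somewhat higher.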